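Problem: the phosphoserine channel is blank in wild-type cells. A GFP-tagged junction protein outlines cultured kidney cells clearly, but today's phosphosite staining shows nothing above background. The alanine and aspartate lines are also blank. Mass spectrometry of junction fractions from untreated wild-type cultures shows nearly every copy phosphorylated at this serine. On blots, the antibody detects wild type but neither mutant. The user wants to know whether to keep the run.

Reject the run and troubleshoot the staining.

A blank membrane can be a correct result when the phosphorylated form is a short-lived pool somewhere else, as when phosphorylation accompanies departure from the membrane. In that case, one traps the internal pool and may use a recognized aspartate variant as the positive control. Here, however, the protein at the junctions is itself almost fully phosphorylated. Untreated wild type is therefore the proper positive control, and a trapping treatment is unnecessary. Both mutants are expected to be blank, since the antibody recognizes neither.

1. Confirm that the secondary antibody matches the primary's host species and that the correct imaging channel was used.
2. Repeat with fresh fixative and a fresh antibody aliquot. Fix promptly and include phosphatase inhibitors to preserve the epitope.
3. If junctions remain blank, vary fixation and permeabilization, since the epitope may be masked or inaccessible.
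4. Accept the repeat when wild-type staining follows junctional GFP and the mutants show only background.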